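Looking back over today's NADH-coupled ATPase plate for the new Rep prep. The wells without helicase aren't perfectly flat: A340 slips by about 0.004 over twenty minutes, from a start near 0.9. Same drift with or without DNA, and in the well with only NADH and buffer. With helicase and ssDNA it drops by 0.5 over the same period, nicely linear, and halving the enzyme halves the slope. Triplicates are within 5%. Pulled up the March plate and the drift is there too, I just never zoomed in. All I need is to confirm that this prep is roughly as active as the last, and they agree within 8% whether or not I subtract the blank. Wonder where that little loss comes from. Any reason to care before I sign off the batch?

No, go ahead and sign off the batch. The drift is under 1% of your signal, the rate scales with enzyme, and agreement within 8% is good for separate preps.

The loss is most likely slow, nonenzymatic breakdown of NADH, possibly with a little reader drift. Seeing it with only NADH and buffer shows that it doesn't come from Rep, the DNA or the coupling enzymes. Subtract the blank for both preps and note about 0.0002 A340 per minute as the normal background in the batch record.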